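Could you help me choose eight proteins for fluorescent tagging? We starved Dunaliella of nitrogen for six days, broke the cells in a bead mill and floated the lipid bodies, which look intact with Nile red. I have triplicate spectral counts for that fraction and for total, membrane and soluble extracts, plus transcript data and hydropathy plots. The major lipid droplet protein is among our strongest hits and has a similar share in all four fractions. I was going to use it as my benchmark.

Keep the preparation, and let high abundance alone qualify a candidate. A true coat protein can be unenriched against every control in usable crude material, so your marker's ratio should set no cutoff. Divide counts by protein length, scale each sample to sum to one, and average the replicates. Remove obvious contaminants and tag the most abundant reproducible hits, including a few unenriched ones. Use enrichment to break ties, and let neither induction nor predicted anchors override abundance. Evidence for this ranking is limited, so check every fusion against Nile red.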